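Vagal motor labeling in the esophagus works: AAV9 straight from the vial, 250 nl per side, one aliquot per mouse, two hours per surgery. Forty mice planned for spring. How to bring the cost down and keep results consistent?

I would start by ending the one aliquot per mouse rule, then test a dilution. Forty mice need only 20 µl in total at your present dose, so much of your virus may be left in tubes and pipettes.

1. Aliquot by surgery day. Four mice use 2 µl, so about 4 to 5 µl in a low-binding tube covers loading losses. Store at −80°C and keep the working tube on ice. Thawed AAV generally keeps for a week or so at 4°C, so use leftovers the next day without refreezing.
2. Run a pilot this winter. Compare neat virus with threefold and tenfold dilutions in about three mice each, using sterile PBS with 0.001% Pluronic F-68. Keep the 250 nl volume and survival time unchanged. Dilution may also save mice, since concentrated AAV around the ambiguus can cause sudden toxicity two to three weeks after injection. The threshold is uncertain and may vary by vector, so check weight, breathing and activity daily, with humane endpoints set beforehand.
3. Choose the lowest dose that labels the esophagus well. Cell bodies can look bright when terminals are poorly filled, so score the fraction of motor endplates labeled, using bungarotoxin as a counterstain. If dilution reduces coverage, immunostain the reporter before raising the dose.
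4. Reserve one lot for the pilot and the study, with about 25% spare. Record the dose in genome copies, since titers differ between lots.
5. Batch three or four surgeries a day. Pull pipettes beforehand and have a colleague handle preparation and recovery. Keep the same surgeon, injection rate and wait before withdrawal, since rushing those invites reflux.
6. Spread experimental groups across days, watch the meniscus to confirm every injection, and check each brainstem against exclusion criteria set in advance.

The pilot costs nine extra animals and eighteen hours of surgery. If one vial already covers all forty mice, and that lot and dose have left mice healthy through your full planned survival time, I would just share aliquots and batch the work.

Injecting one side halves the virus and shortens surgery, which suits studies of individual terminals. Keep both sides for functional experiments or total innervation counts.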